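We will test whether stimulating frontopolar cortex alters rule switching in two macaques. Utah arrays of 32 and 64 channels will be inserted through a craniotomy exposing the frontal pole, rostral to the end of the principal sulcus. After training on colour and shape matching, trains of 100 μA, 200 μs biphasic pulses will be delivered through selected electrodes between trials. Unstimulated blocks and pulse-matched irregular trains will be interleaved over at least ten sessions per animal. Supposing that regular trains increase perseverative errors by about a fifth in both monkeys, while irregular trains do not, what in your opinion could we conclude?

Attribution depends first on whether the stimulated tissue is frontopolar. At the usual 0.4 mm pitch, these arrays span roughly 2 to 4 mm, while macaque area 10 extends over several millimetres or more at the pole. They are placed under direct vision, rostral to a clear landmark. Pulses of 100 μA directly activate tissue within roughly 0.3 to 1 mm. An edge electrode might reach a border, but explaining the result through neighbouring cortex would require the effective sites to be misplaced in both animals, which is unlikely.

Electrode deterioration is another possibility. Each phase carries 20 nC, or roughly 0.5 to 1 mC/cm² at a typical tip, which is workable for iridium oxide but excessive for plain platinum. However, regular and irregular trains deliver matched charge and are interleaved, so gradual changes in electrodes or tissue would affect both. They could weaken an effect but would hardly create this contrast.

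The supported conclusion is that regular stimulation of frontopolar cortex causally increases perseveration by about a fifth in these two monkeys, and that the effect depends on pulse timing, beyond total charge. This should rest on the direct comparison of regular with irregular trains. Because stimulation also drives connected regions, the result shows that frontopolar activity can influence rule switching, without establishing that the area is necessary for it or normally uses that rhythm.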